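Dear colleague,

A person blotting for the lipid carrier ApoE naturally takes a fainter band to mean less protein. Yet one antibody responds weakly when ApoE carries sialic acid sugars, possibly because they cover its site. Trim them off and the signal grows.

An amyloid researcher similarly takes weak dye fluorescence to mean that aggregation has stopped. With an amphipol polymer in the mixture, though, fibrils can be abundant and dim, perhaps because they are coated. Both people would confuse undetected with absent.

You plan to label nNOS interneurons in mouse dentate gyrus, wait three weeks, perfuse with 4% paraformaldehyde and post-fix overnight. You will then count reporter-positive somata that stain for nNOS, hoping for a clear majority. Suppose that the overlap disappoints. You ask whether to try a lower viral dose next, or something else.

Your count also relies on binding to a treated target, and an obstructed site always subtracts from the tally. Crosslinks are probably your sugars or coating. They could cost you about half your positives, and have you adjusting a virus that works.

I have no trimming enzyme to offer, so change the fixation in fresh tissue. Don't merely shorten the post-fix. Drop to 1% paraformaldehyde, omit the 4% perfusion, and pilot one, two and four hours of cold immersion. Stain 4% tissue alongside, and check recombinase-lacking animals before blaming leak. Expect pyramidal cells to show nNOS too, which rules them out as negative controls. Finally, examine processes, since a somatic count misses cells that stain only there.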